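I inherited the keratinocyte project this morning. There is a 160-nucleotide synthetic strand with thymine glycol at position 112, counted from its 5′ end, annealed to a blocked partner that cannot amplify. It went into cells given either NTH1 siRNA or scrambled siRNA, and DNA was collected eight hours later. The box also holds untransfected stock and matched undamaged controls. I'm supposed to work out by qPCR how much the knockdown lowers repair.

My first instinct is to park the primer a few bases ahead of the damage. But this lesion is a leaky block, and the resulting background could obscure what little repair survives knockdown.

I'll work out the overlap instead. The primer grows toward lower template numbers, so I want an A opposite 112 and the 3′ end opposite 111. That is the +1 position, which should hold unrepaired strands back some five to six cycles, more than ending at 113 or 112. Perhaps the distorted end acts like a mismatch, though that is untested. My sequence could behave differently, so I'll check ends at 113, 112, 111 and 110 on the pure stocks, looking for a big gap with efficient control amplification.

The enzyme has to be plain Taq, since proofreading would erase most of the delay.

I'll normalize to a lesion-free stretch of the same strand, then to the undamaged control, and take f = 2^(−ΔΔCt) once efficiency looks near perfect. Untransfected damaged stock supplies background b. Then I can compare (f − b)/(1 − b) between the siRNAs, keeping cell passage matched.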